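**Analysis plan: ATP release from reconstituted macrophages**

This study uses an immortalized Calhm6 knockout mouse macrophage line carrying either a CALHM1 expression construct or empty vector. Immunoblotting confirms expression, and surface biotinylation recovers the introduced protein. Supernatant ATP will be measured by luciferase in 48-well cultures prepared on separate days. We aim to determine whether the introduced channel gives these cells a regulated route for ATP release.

The usual first choice is to remove extracellular calcium briefly and measure the ATP that appears, and that choice is correct here. It fails when the channel under test is CALHM6, probably because that protein stays within the cell until recruited. Such experiments call for hours of collection during stimulation. Our cells, however, express CALHM1 at their surface, and lowering calcium opens it.

**Design.** Both lines will be plated at the same density. Each will be tested with and without calcium, giving four groups on every plate.

**Collection.** After a gentle rinse, wells will receive either saline containing normal calcium and magnesium or divalent-free saline containing 5 mM EDTA. The solutions will be matched for pH, osmolarity and volume. Supernatants will be taken after 20 minutes at 37°C and cleared of loose cells.

**Calibration.** Each solution will have its own ATP standard curve. The detection reaction will contain excess magnesium so that carried-over EDTA does not suppress luciferase. Samples above the linear range will be diluted and read again.

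**Primary outcome.** For each day, we will average replicate wells and compute (EDTA − control saline in CALHM1 cells) − (EDTA − control saline in vector cells). This removes both resting release and any effect of chelation unrelated to the construct. We will report the mean and its 95% confidence interval, treating each independent culture as one observation.

**Quality control.** LDH will be measured in all groups, using an exclusion threshold fixed beforehand. A known ATP spike will show how much is lost during collection.

**Interpretation.** An interval wholly above zero, without extra lysis, will be taken as evidence of CALHM1-dependent release. We will draw no conclusion about how CALHM6 behaves in normal macrophages.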